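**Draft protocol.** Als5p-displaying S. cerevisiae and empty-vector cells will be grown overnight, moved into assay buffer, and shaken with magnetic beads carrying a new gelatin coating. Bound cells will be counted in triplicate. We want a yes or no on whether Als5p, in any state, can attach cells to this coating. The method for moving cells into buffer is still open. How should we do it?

**Comments.** The obvious method, centrifugation, puts force on live cells just before their behaviour is read. Such handling can induce the very activity being measured, and one spin with resuspension can raise Als5p binding about 1.7-fold. That misleads when the count is taken to describe undisturbed cells.

You, however, ask whether attachment is possible in any state. Binding by activated Als5p is still a true yes, and the empty-vector cells show whether the adhesin is responsible. An ordinary wash will do.

1. Pellet both strains at 3,200 × g for three minutes.
2. Resuspend them in assay buffer at equal densities.
3. Add one bead per ten cells, and shake at 170 rpm for ten minutes.
4. Collect the beads magnetically, wash once, and score whether Als5p binding clearly exceeds empty-vector binding.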